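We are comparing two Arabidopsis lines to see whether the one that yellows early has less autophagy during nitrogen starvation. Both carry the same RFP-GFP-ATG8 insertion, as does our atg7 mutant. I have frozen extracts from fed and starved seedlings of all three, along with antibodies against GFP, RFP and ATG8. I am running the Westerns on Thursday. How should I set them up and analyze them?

Keep everything between 20 and 100 kDa on the membrane, and let the atg7 lanes tell you which fragment to score. Plant protocols usually measure free GFP, but your construct has two fluorophores that could remain attached after ATG8 is removed. In NH4Cl-treated Dictyostelium, that joined product can accumulate without detectable free GFP. Seedlings may process it differently, but if they behave similarly, measuring only 27 kDa would erase any difference between your lines.

1. Predict the sizes from your construct. They should be roughly 70 kDa for the whole fusion, 54 kDa for RFP-GFP and 27 kDa for GFP.
2. Probe parallel blots. RFP-GFP will react with both fluorophore antibodies and lack ATG8 reactivity.
3. Accept a fragment as an autophagy product only if it is reduced in starved atg7 seedlings. Apply this test to both smaller species.
4. On the anti-GFP blot, subtract background and calculate accepted products / (accepted products + whole fusion).

Compare this relative index between equally starved lines, using independent batches of seedlings.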